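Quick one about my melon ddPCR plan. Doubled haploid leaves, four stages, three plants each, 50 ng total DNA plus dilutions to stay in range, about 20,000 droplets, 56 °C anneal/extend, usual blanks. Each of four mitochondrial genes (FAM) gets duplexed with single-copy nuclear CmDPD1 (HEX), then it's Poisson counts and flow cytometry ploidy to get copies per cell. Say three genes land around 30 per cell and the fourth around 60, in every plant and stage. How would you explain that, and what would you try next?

I picture a mitochondrial DNA molecule going from leaf to droplet. In the leaf it belongs to a very large, repeat-rich genome that recombines into different arrangements. On extraction, replication stops and it is sheared into pieces, which then land in droplets at random. Nothing in that journey should give one gene an exactly twofold advantage in every plant and stage.

The nuclear reference takes the same journey, and I wonder whether it is miscounted. If CmDPD1 amplified poorly or had an unrecognised second copy, all four estimates would scale together. That could move the absolute values of 30 and 60, but not their ratio. It would have to be undercounted by half in just one duplex, which the HEX concentrations would immediately reveal. A single-copy gene in a doubled haploid with measured ploidy is a sound reference.

Could the fourth assay be counting something else? A nuclear insertion adds only two copies per diploid cell, so I would need about fifteen of them to supply the extra 30. A plastid match would probably add hundreds or more and vary with leaf development. Neither fits a steady doubling well.

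My reading is that the fourth gene's target occurs twice in the mitochondrial genome, probably in a duplicated segment, while the other three occur once, giving about 30 genome equivalents per cell. A separate molecule maintained at twice the abundance is possible, but less natural for such a constant ratio. Next I would search the melon mitochondrial, plastid and nuclear assemblies for the amplicon, run a second assay elsewhere in the gene, and check sequencing depth for a twofold step across the region. Long reads, junction PCR or a Southern blot showing two different flanking contexts would confirm the duplication.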